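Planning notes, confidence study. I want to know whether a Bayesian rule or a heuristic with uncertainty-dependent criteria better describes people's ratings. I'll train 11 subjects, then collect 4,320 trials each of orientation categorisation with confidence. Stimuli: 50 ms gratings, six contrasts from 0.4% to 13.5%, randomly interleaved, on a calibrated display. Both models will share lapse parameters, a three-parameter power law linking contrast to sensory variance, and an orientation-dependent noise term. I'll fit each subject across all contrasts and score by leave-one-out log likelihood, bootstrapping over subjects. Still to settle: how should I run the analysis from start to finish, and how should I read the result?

The models differ in how their decision boundaries move with uncertainty, so I should consider whether the power law could misestimate noise enough to pick the winner. It would have to miss substantially at some contrasts, in a way that one rule could absorb and the other could not. Here three parameters describe just six noise levels, which should fall smoothly with contrast, leaving little room for a large miss. Both models share the function and fit its parameters separately, and roughly 720 trials per contrast constrain it through category choices as well as ratings. It is unlikely to overturn a clear difference, so I'll keep it.

First, I'll fix exclusion rules and priors, drop training trials, and plot accuracy and confidence against contrast and orientation. Each model will predict the joint probability of category and rating on every trial. The Bayesian model places fixed criteria on the log posterior ratio, while the heuristic places criteria on the measurement and shifts them with estimated noise.

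Next, I'll simulate datasets from both models using my actual trial sequence and confirm that the generating model is recovered. I'll then fit each subject by MCMC with several chains, check convergence, and estimate leave-one-out log likelihood by Pareto-smoothed importance sampling, refitting for any trials with poor diagnostics.

For each subject, I'll subtract the Bayesian score from the heuristic score. I'll resample these 11 paired differences 10,000 times and report the mean, its 95% interval and every individual value. Posterior predictive plots will show whether the winner reproduces the rating distributions and where the loser fails.

An interval wholly above zero, with most subjects agreeing, means the heuristic describes these ratings better. One wholly below zero favours the Bayesian rule, and one spanning zero leaves the group comparison unresolved. A clear win can be read as support for that decision rule over its rival in this task.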